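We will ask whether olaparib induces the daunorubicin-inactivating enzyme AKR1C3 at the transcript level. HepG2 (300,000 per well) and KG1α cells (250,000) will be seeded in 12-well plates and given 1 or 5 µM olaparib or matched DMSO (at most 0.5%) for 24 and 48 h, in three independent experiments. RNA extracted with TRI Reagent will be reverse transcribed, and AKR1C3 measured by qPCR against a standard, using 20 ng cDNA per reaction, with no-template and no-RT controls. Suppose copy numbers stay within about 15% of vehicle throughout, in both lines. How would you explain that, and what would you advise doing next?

A flat result could conceal induction if the extra transcript were lost between the cell and the final number. The first opportunity is in the well, where damaged cells could degrade their RNA or detach and be discarded. Olaparib, however, kills mainly through damage accumulated over successive rounds of replication, especially in cells deficient in homologous recombination. At 1 to 5 µM for one or two days, some slowing of growth is more likely than extensive death in these lines. Loading 20 ng of cDNA also largely removes differences in cell number. To hide a twofold induction, toxicity would have to halve the transcript's share of the RNA, and cancel the increase almost exactly at both doses and times in two different lines. That is implausible.

The transcript next passes through harvesting, phase separation, precipitation and reverse transcription. Provided the suspended KG1α cells are pelleted, both populations are collected. Some RNA remains at the interphase or escapes copying, but these losses should affect treated and vehicle samples alike, and olaparib is removed well before the enzymatic steps.

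At amplification, genomic DNA or the closely related AKR1C1 and AKR1C2 transcripts could add a constant signal that dilutes a real change. The no-RT controls address the former. The latter would have to supply most of the product to flatten a twofold rise to 15%, which is unlikely with isoform-specific primers.

The best explanation is therefore that olaparib does not appreciably induce AKR1C3 mRNA in either line at these doses within 48 hours, with 15% lying within ordinary qPCR variation. The result can be reported as such. The useful next step is to measure daunorubicin conversion to daunorubicinol with and without olaparib, in intact cells and with recombinant AKR1C3, since unchanged mRNA leaves direct enzyme inhibition open. An immunoblot would show whether protein abundance is also unchanged.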